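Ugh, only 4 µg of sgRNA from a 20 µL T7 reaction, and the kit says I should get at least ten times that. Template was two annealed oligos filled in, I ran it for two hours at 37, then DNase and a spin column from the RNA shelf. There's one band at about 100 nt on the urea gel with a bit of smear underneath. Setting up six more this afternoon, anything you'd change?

Check the column first, because many RNA kits lose much of anything under 200 nt. Use one rated for small RNA, or the maker's small RNA protocol with extra ethanol. Failing that, use phenol/chloroform and ethanol precipitation with glycogen.

I'd also run today's six for four hours to overnight, since short transcripts accumulate slowly. Follow the kit's short transcript recipe, with roughly 0.5 to 1 µg of template, and check that each transcript starts with G, ideally two, for good T7 initiation.

Save 1 µL before cleanup and run it beside the same fraction of the eluate. A much stronger crude band means column loss, while two weak bands point to transcription, so check the fill-in next. Your band is the right size, and a little smear underneath is normal.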